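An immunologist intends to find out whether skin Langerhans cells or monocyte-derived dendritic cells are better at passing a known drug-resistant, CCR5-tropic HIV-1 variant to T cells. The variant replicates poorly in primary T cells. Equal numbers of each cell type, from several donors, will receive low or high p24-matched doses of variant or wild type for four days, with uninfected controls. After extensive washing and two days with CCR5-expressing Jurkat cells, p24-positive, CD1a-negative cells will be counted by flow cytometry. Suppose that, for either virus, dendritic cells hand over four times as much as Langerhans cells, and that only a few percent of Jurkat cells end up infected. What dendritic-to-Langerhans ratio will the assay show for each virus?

The number of p24-positive Jurkat cells reflects how much infectious virus is handed over, multiplied by how efficiently that virus infects and spreads during the two days of co-culture. Washing removes free inoculum, the CD1a gate excludes the donor cells, and the uninfected controls establish the background to subtract.

The variant's poor growth in primary T cells raises the possibility that it also multiplies more slowly in Jurkat cells, which could be mistaken for poor transfer. That would matter when comparing variant with wild type directly. Here, however, each ratio compares the same virus in the same readout cells, so its growth factor appears in both numerator and denominator. If, for illustration, wild type gave 4% infected cells from dendritic cells and 1% from Langerhans cells, a variant yielding half as many would give 2% and 0.5%. Both ratios are four.

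This cancellation requires a roughly proportional readout. With only a few percent of Jurkat cells infected, targets are plentiful and saturation is negligible, while two days permits only about one or two rounds of replication. Lower counts for the variant, especially at the low dose, would make its ratio less precise without changing the underlying value.

The assay should show a dendritic-to-Langerhans ratio of about 4:1 for both the variant and the wild type, with ordinary scatter among donors.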